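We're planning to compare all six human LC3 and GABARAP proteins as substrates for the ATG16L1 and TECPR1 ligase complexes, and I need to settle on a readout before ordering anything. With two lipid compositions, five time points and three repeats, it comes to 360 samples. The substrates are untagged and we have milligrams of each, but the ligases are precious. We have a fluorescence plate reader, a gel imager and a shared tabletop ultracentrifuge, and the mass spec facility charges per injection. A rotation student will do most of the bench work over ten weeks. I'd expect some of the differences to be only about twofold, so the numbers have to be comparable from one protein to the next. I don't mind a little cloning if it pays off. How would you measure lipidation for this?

I'd pellet the liposomes and run Coomassie gels of your untagged proteins. Band shift alone could distort a twofold difference, because ATG7 makes soluble AMPylated LC3B that can run with the lipidated form, and the amount may differ among your six. Divide the lower pellet band by all substrate bands in equal proportions of pellet and supernatant. That's about sixty 15-well gels, feasible in ten weeks if you book the ultracentrifuge.

Start with 60 µL reactions containing 10 µM substrate, 0.5–1 µM each of ATG7 and ATG3, 50–100 nM ligase, 1 mM lipid and 1 mM MgATP. Stop 10 µL in ice-cold buffer with excess EDTA at 2, 5, 15, 30 and 60 minutes, and promptly spin at 180,000 × g for 30 minutes. Your 72 reactions would use only about 0.2 nmol of each ligase.

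Spend the first fortnight checking that all six doublets resolve on 15% gels, adding 6 M urea where needed, that staining is linear, the stop holds and both liposome types pellet. If the lower supernatant band is negligible across conditions, skip the spins. Then compare initial rates, since endpoints hide differences. Budget extra lanes for controls without ligase, ATP or ATG3 (which reveals AMPylation) and a common reference on every gel, and use fresh liposomes for each repeat.

Cloning in a cysteine for an NBD plate assay would pay off for hundreds of conditions, but the label's response can vary between proteins, so each would need calibrating against gels anyway. I'd keep flotation for liposomes that pellet poorly, and mass spec for confirming a few products.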